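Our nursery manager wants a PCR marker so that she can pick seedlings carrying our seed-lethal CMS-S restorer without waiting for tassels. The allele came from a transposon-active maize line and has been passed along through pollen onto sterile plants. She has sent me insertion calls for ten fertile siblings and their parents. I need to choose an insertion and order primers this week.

The marker depends on my shortlist. These crosses also select fresh restorer mutations, so a fertile sibling may lack ours. At a guessed 3% exception rate, insisting on all ten discards the right insertion with probability 1 − 0.97^10, roughly a quarter. I will order primers for paternal insertions found in nine or more, then check that rate in a larger family. Each confirmed noncarrier gets crossed to a CMS-S plant heterozygous for our allele. Normal kernels mean another restorer, which is no fault of the marker. About half defective kernels mean the marker missed our allele.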